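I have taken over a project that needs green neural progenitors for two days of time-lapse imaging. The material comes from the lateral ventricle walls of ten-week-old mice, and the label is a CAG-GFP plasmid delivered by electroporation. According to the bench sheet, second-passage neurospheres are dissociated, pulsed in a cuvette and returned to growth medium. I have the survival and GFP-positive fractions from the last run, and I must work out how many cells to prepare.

Could the plasmid be missing the cells I want? That happens when DNA is electroporated from the ventricle of a living adult, where it mostly enters the ependymal layer and leaves the sphere-forming lineage unlabeled. Here the pulses go to dissociated sphere cells in a cuvette, so those cells meet the DNA directly. Ordinary scaling is appropriate. I will divide the number of green cells needed by the product of the surviving fraction and the GFP-positive fraction among survivors, add a margin for handling losses, and book the microscope.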